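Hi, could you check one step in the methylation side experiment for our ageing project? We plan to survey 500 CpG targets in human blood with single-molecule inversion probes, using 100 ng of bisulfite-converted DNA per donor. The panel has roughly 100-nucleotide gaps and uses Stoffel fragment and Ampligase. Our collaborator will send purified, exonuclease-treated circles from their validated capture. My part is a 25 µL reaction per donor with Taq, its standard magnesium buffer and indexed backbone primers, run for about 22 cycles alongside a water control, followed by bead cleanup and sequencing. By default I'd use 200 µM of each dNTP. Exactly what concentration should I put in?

I'll start with how much nucleotide this PCR can consume. At 200 µM each, 25 µL contains 5 nmol of each dNTP, or 20 nmol altogether, enough for roughly 6 µg of DNA.

The 100 ng input represents about 30,000 haploid genomes, so 500 targets give at most around 15 million circles, and considerably fewer after bisulfite damage and incomplete capture. Twenty-two perfect doublings could turn that ceiling into about 100 pmol of product, but the primers would run out first. Assuming ordinary primer concentrations of 0.2 to 0.5 µM, I can make only 5 to 12 pmol. With a product of around 250 base pairs, including backbone and indices, that uses at most about 6 nmol of nucleotide, under a third of the supply.

Bisulfite conversion makes the inserts AT-rich, so I should check the individual pools too. Even if the whole product were 80% AT, it would need about 2.4 nmol each of dATP and dTTP, against 5 nmol available. That leaves no reason to raise or skew the mix.

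Uracil could stall some proofreading polymerases, but my templates are probes filled in by copying the converted DNA, so they carry ordinary bases, and Taq reads through uracil anyway. The gap-fill reaction has its own nucleotide requirements, but that step is already complete and validated. Purification also makes carryover of its nucleotides, salts and enzymes negligible.

That leaves magnesium, which dNTPs bind roughly one for one. Standard Taq buffer supplies about 1.5 mM, and 0.8 mM total dNTP leaves about 0.7 mM free, the normal working condition. Doubling the nucleotides would tie up most of that and could reduce yield.

I see no real risk in the default, so I'll use 200 µM of each dNTP, which is 0.5 µL of a mix containing 10 mM of each per 25 µL reaction, and run it as planned.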